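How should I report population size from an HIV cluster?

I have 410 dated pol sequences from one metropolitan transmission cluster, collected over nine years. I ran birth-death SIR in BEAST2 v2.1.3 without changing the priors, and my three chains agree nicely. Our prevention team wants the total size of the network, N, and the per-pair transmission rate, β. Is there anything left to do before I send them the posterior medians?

Yes, get a second estimate. Even with agreeing chains, that setup can give roughly five times the true N and a tenth of the true β. Approximate Bayesian computation using a tree-shape kernel tends to land much closer, although BEAST2 remains better for removal and sampling rates.

1. Root and date a bifurcating maximum-likelihood tree.
2. Simulate ten trees per proposal, randomly pruned to 410 tips. Ladderize all trees and rescale each to a mean branch length of one.
3. Compute K by adding Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) across all observed-simulated pairs of internal nodes. Use the summed squared differences of child branch lengths for d², and Δ = 0 for tips or mismatched children.
4. Let k be the mean of K(A,B)/√[K(A,A)K(B,B)].
5. Given flat priors and symmetric moves, accept with probability min(1, exp[2(k_new − k_old)/τ]). Use τ = 0.01 + 0.01·exp(−0.0025t) for steps t up to 10,000.

Suspect the bias if βN agrees but BEAST2's N is larger. Reports are few and mixed, so try both pipelines on simulated clusters like yours before sending anything.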